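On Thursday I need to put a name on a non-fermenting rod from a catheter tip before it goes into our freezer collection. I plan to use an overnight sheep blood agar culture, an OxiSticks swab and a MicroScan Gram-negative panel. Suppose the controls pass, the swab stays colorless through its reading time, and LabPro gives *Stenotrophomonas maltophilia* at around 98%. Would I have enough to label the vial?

The oxidase result is built into a MicroScan biotype code, so whatever I enter helps to choose the species. I should think for a moment about whether that could mislead me here.

The known trouble with *S. maltophilia* starts with a positive entry. Some isolates read positive with OxiSticks, and entering that can send the software to another non-fermenter. If I had a positive that decided between those names, I would test a fresh culture with two products together before accepting either.

But a colorless swab is a negative. That is the usual reaction for this species, and it is the very entry that restores the misnamed isolates. I would be entering it because I saw it, with working controls, so I would not be bending a reading toward a name. A second product would have no disputed positive to resolve, and 98% is comfortably above the 85% mark for high probability.

With those results, I will record oxidase negative, accept the identification, and label and freeze the vial as *S. maltophilia*.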